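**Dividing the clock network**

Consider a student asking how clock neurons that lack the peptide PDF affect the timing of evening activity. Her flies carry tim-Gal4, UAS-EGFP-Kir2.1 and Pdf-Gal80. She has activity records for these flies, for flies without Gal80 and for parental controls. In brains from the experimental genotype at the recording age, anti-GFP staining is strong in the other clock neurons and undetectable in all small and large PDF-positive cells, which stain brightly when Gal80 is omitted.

An experiment of this kind depends on Gal80 being sufficient for the Gal4 in every cell to be spared. Trouble arises when a line is trusted for its name and leaves the actual driver partly active. CCAP-Gal80 does this with MIP-Gal4 in abdominal neuromeres 1–4, where a line made from a co-expressed bursicon gene gives better reporter suppression.

Here, the student's staining settles the matter. It uses her own driver, covers both groups of cells she means to protect, and comes from the age she scores. It also detects the silencing channel itself. Pdf-Gal80 is doing its job, so she should keep it and carry out the ordinary analysis.

First, she removes records from flies that died during monitoring, applying one rule to all genotypes. She uses the same days and lighting conditions for each group.

Second, she defines evening onset by a fixed criterion and finds it for each fly on each day. She averages across days to obtain one value per animal, since repeated days from one fly are not independent samples. Flies with no identifiable evening rise are counted separately.

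Third, she compares the experimental flies with each parental control and reports the differences with confidence intervals. A change relative to both controls supports an effect of the manipulation.

Fourth, she compares them with the flies lacking Gal80. This shows what changes when the PDF cells express the channel along with the rest of the pattern.

Finally, she presents the staining beside the behavior and states the conclusion in terms of the cells manipulated. An altered evening onset can be attributed to Kir2.1 in the PDF-negative part of the tim-Gal4 pattern. She has no reason to search for another promoter or add a second Gal80 before drawing that conclusion.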